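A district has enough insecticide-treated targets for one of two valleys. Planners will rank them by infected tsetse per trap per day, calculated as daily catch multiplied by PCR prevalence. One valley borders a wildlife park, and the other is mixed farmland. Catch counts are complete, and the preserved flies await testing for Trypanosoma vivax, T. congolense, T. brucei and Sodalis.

A ranking built on whole-fly extracts could favour the valley where flies swallow more parasites, even if fewer become infected.

Suppose a fly feeds every f days and a small fraction q of meals contains trypanosomes. Such meals arrive at a rate of q/f per day. Each stays detectable for w days, so the fraction positive from residue alone is roughly q × w / f.

Reportedly, w reaches eight days in abdomens but just one in heads. Taking f = 4 and supposing q is 0.08 in one valley and 0.02 in the other, abdominal residue contributes up to 16% and 4%. That gap could reverse the ranking. With heads, the contributions shrink to 2% and 0.5%.

The laboratory controls only w, so it should extract head plus proboscis, omit the abdomen, and multiply catch by head positivity. This extract reveals Sodalis and all three trypanosomes, with T. brucei appearing well above gland dissection rates.

The resulting index omits midgut-only infections and does not establish infectiousness. Both windows are provisional, so test paired tissues from each valley to see how much the choice matters.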